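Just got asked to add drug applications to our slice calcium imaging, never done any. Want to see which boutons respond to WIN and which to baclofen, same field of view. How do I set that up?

Bath apply baclofen first, wash it out, and give WIN last, because baclofen reverses within minutes while WIN 55,212-2 washes out poorly after ten minutes or more of exposure. Both reduce evoked calcium entry, so you are looking for smaller stimulus-evoked transients in each bouton.

1. Make stocks of 10 mM (R)-baclofen in water and 10 mM WIN in DMSO, and freeze aliquots. Dilute on the day to 10 µM and 2 µM respectively, matching DMSO (0.02%) in all solutions.
2. Run carbogenated reservoirs through a manifold near the chamber at 2 to 3 ml/min, with constant temperature. Prime every line to remove bubbles, and time solution arrival with dye.
3. Choose a stimulus that gives clear, unsaturated responses, such as one to five pulses at 20 Hz every 30 s. Long trains can hide inhibition. Adding 10 µM NBQX and 50 µM D-AP5 limits network effects.
4. Record ten minutes of baseline, five to ten of baclofen, 15 to 20 of washout, and 20 of WIN. Image only around each stimulus to limit bleaching, and save a reference stack for refocusing, since slight drift can mimic inhibition.
5. Register the images and use the same regions throughout. Average about ten trials per condition, comparing baclofen with baseline and WIN with the washout period.
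6. Run vehicle-only slices with the same timing. Count a bouton as responsive when its decrease exceeds what you see in about 95% of those control boutons.

Use a new slice for each run. WIN sticks to plastic, so give it a glass reservoir and its own line, preferably PTFE, and rinse shared parts with ethanol and then water between slices.

If you later need WIN first, try 1 µM for just 2 minutes at 10 to 12 ml/min and 32 °C in submerged 300 µm slices. Inhibitory currents can recover from this after about five minutes of plain washout, probably because little drug accumulates. The brief, partial dip may be hard to detect in single boutons, so pilot it, and add baclofen only once responses are stably back at baseline.

If baclofen recovers poorly, add 2 µM CGP 55845 to the wash. To confirm that WIN acts through CB1, pretreat separate slices with 2 to 4 µM AM251. Start with a baclofen-only pilot, which will show whether your perfusion and focus hold up.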